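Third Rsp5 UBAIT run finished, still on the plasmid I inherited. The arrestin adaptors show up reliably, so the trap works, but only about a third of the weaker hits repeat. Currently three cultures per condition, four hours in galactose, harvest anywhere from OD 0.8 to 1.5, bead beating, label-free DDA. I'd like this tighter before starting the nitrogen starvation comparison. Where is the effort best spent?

Put the effort into the cultures first. OD 0.8 to 1.5 is a wide window for Rsp5, whose adaptors and cargo respond to nutrient status, and that variation would confound a starvation comparison. Some dropout of weak hits is also normal with triplicate DDA.

1. Fix the harvest density. Use fresh transformants, keep them in log phase overnight in selective 2% raffinose, and add 2% galactose at about OD 0.3. Adjust that starting density so four hours lands at 0.7 to 0.8.

2. Switch to DIA to reduce missing values. If that isn't available, use match between runs, which you can also try on your existing data today.

3. Go to five cultures per condition, with matched ΔGG controls. Process each replicate set together and randomise the injection order.

4. Standardise harvest and lysis. Filter equal OD units and freeze immediately, skipping water washes, which can trigger starvation signalling. Bead beat in denaturing buffer with a fixed programme, such as six 30 second bursts with a minute on ice between them.

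5. Set the hit criteria beforehand, for example detection in four of five replicates in either condition, twofold enrichment over ΔGG and 5% FDR with limma.

To see where the noise lies, inject one leftover digest three times. If weak hits come and go just as much, acquisition is the main problem and DIA becomes the priority.

The plasmid evidently works, though whole-plasmid sequencing is cheap and will tell you whether it is 2 micron or CEN. Move to CEN or an integrated copy only if bait levels vary between cultures on a blot.

For starvation, induce first, then filter into prewarmed medium lacking ammonium sulfate and amino acids but still containing galactose. Filter the controls into complete nitrogen medium in parallel. Conjugates formed before the shift will carry over, so pilot a shorter induction and blot at 0, 30 and 60 minutes to choose your time point.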